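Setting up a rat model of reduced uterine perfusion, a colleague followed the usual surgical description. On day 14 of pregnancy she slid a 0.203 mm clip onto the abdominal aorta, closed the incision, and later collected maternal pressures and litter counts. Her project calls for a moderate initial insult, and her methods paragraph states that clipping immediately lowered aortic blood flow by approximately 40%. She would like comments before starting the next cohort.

That sentence needs correcting, and the next cohort needs a wider clip. Although 40% is widely attached to this model, even a 0.23 mm gap takes away something like 85% of aortic flow at placement. Hers will be at least as restrictive. She should report the completed surgeries as severe restriction and state that flow was not measured.

For an immediate drop of 35–40%, she should roughly double the gap, to 0.43 mm. Support for that figure is thin, so pilot measurements come first. A transit-time probe goes on the infrarenal aorta, downstream of the clip and above the bifurcation. Under stable anesthesia, she should average flow over ten minutes before placement and five minutes after, then calculate 100 × (1 − after / before) for every animal. If the drop is too large, she moves toward 0.48 mm, and if too small, toward 0.38 mm.

She should continue checking blood pressure and fetal survival, along with hindlimb movement. The gentler clip may not give the hypertension expected from the conventional operation.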